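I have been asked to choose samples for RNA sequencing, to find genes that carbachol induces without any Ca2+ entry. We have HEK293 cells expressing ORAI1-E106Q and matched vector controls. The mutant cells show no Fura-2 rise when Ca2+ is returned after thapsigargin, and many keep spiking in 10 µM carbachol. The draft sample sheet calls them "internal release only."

Influx too small for Fura-2 to detect can apparently refill stores enough to sustain spiking, so that label is premature. E106Q largely stops oscillations in HSG salivary cells, but may only partly inhibit them in HEK293. Before sequencing, I will record carbachol responses in vector, mutant and ORAI triple-knockout cells side by side in 2 mM Ca2+, comparing response types and spike frequency. Then I will give the mutants 5 µM Gd3+. If their spiking stops, entry probably remained, and my entry-free samples should come from the triple knockout.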